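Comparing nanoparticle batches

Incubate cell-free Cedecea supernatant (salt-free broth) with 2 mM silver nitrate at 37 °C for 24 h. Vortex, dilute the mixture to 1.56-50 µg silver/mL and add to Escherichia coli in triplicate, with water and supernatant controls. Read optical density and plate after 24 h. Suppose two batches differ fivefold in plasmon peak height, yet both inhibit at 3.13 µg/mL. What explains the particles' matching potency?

The supernatant reduces some of the silver ions to metallic particles, which produce the plasmon peak. Any unreduced silver stays in the mixture, and this procedure has no step to remove it. Both batches therefore contain the same total silver, about 216 µg/mL, however much has become particles, and matching dilutions deliver matching amounts.

Ionic silver is generally much more potent by mass than metallic particles. The inhibitory dose of 3.13 µg/mL is about 29 µM, within the range where silver nitrate alone inhibits E. coli, depending on the medium. If peak height roughly tracks yield, the weaker batch is at most about one-fifth converted, and the stronger one may also contain mostly unreduced silver. Twofold dilution steps could easily hide the remaining difference.

The likeliest explanation is therefore that leftover ionic silver drives inhibition in both batches. The result does not establish that the particles are equally potent, or that they contribute at all. Water and supernatant controls cannot resolve this, because neither contains silver.

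To compare the particles, pellet and wash them or separate them by ultrafiltration, measure the silver in each cleaned preparation, and dose on that basis. Test the particle-free filtrates and a silver nitrate series alongside. If the filtrates inhibit at about the same dilution as the crude mixtures, dissolved silver accounts for the original result.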